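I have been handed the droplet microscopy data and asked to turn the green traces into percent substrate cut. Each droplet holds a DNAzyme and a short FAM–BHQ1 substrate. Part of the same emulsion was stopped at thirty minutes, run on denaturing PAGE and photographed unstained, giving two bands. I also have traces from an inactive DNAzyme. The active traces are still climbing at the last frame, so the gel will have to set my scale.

I am tempted to weight the bands by solution quenching or FRET distance, but either could badly understate cutting. Electrophoresis can largely disable BHQ1, probably chemically, so uncut substrate may glow over half as brightly as product. That is not established for our substrate, so I need another gel with equimolar uncut and fully cut standards. Their intensity ratio, cut over uncut, gives f. From my background-subtracted product (P) and substrate (S) bands, I will calculate P/(P + f × S). Then I will subtract the inactive trace and scale to that fraction at thirty minutes.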